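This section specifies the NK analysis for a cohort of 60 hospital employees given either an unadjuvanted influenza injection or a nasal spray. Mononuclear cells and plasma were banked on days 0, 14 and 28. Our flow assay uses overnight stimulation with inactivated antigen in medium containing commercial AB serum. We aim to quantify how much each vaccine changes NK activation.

The conventional analysis would compare CD107a and CD25 across visits in constant serum. It could miss an effect, because adult pools contain influenza IgG that elevates both from day 0. CD25 also reflects type I interferon, with no detectable IL-2 dependence, so it reports T cell help poorly.

The primary cellular endpoint will therefore be IFN-γ.

1. Split one serum lot, pass half through protein G, and confirm roughly 95–98% removal of influenza IgG by ELISA.
2. Culture each employee's visits together for 18 hours in 10% intact or depleted serum, with and without antigen.
3. Subtract unstimulated percentages. Day 14 minus day 0 within a medium estimates cellular change, while intact minus depleted estimates IgG's contribution.
4. Stratify by cytomegalovirus serostatus, expecting little boost in seropositive employees.

The antibody endpoint will be CD107a on day 0 cells cultured for six hours with split antigen in day 0 versus day 14 autologous plasma. Analyze the vaccines separately, as an increase is anticipated only after injection. Findings vary between laboratories and include decreases, so use two-sided tests and pilot both assays locally.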